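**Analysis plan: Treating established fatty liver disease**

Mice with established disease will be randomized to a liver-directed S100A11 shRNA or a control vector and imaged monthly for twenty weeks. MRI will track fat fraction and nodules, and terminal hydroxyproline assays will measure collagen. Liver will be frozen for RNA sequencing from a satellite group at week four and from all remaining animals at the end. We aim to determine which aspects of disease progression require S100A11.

**Specificity.** Interpretation will depend first on S100A10 protein in these livers. Extended S100A11 knockdown can lower it without changing its transcript, so neither sequencing nor a short culture assay can exclude the loss. At both collections, we will measure both paralogs by RT-qPCR and specific immunoblots, expressing normalized values relative to controls.

**Additional groups.** If S100A10 declines, we will image an S100A10-only knockdown group with comparable depletion on the same schedule. Published effects on steatosis run in both directions, so this group will establish the direction here. We will not subtract its effect, because contributions may be nonadditive. Restoring S100A10 during S100A11 knockdown and using a second shRNA will test attribution.

**Outcomes.** Nodule number and volume will be analyzed separately. Since S100A10 loss promotes tumors in fatty liver, unchanged counts will not exclude protection. Since it reduces fibrosis, lower collagen may overstate the role of S100A11.

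**Reporting.** Support for this secondary loss is limited, and it may not occur in our mice. We will report treatment effects unless S100A10 is demonstrably preserved or restored.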